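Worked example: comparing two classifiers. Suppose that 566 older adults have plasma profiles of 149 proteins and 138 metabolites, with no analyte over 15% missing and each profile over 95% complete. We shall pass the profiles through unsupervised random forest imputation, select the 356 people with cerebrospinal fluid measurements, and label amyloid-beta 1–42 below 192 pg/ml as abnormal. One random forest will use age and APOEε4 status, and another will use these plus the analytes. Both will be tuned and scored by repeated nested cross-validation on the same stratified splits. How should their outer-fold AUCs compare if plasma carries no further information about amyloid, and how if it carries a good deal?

If this comparison gave a false plasma advantage despite clean nested cross-validation, the step to suspect would be imputation, which precedes the splits and lets held-out profiles influence training values. To inflate AUC appreciably, however, it would have to transmit information about the held-out labels. It never sees amyloid status and fills under 5% of each profile, so any optimism should be negligible. Imputing within folds would be tidier but should give nearly the same result.

A false negative could instead arise because 287 analytes crowd age and APOEε4 out of the candidates offered at each tree split. With 356 people, some chance associations will be fitted. Tuning the number of candidates limits this cost, roughly to a few hundredths of AUC, or somewhat more with a narrow tuning range. That could hide a weak signal but is unlikely to hide a strong one.

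The comparison therefore stands. If plasma adds nothing, the larger forest should score about the same as the age and APOEε4 forest or somewhat below it, with any small lead due to sampling noise. If plasma adds a good deal, its outer-fold AUC should be clearly higher on most paired splits.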